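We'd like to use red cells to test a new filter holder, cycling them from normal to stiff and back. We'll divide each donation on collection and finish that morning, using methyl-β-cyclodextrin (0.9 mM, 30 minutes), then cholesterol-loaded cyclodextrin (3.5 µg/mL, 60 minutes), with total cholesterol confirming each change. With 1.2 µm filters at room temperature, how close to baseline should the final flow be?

Storage damage is the usual worry, but same-morning blood takes care of that.

What catches my eye is that putting an ingredient back is taken to reset the material. Things can seem whole and still fail under a greater demand, so such checks promise too much. Arabidopsis chromosomes can appear repaired early in meiosis, probably because sister copies hold the broken pieces in place, only to fragment when the sisters part. Your cholesterol total gives that early reassurance, and the pore makes the demand. You could reject a good holder for failing to return to baseline.

Expect flow near the depleted value. This add-back refills the cells with cholesterol but leaves them poorly filterable and without their rim cholesterol domains. Use untreated cells for your return-to-baseline run. Before accepting any reloaded cells as restored, label them alive with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), and check by confocal microscopy that domain numbers at both rim and centre match the same donor's untreated cells.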